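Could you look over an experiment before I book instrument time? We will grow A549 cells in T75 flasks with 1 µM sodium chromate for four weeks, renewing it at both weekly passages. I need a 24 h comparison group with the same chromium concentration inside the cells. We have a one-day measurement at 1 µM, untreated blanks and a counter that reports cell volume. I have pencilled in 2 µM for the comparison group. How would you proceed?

Hold off on 2 µM, because the match may be nearer 0.35 µM. Your figure would follow if each cell kept taking up chromium at its initial rate until daily division balanced it. Under repeated passage, however, the burden can level off at roughly a third of the one-day value. Neither redosing nor poor growth guarantees a rise, so let the measured chronic burden determine the acute dose.

1. Run the chronic treatment for a fortnight first, with a measurement each week to confirm a plateau. Always harvest at the same density, from the same medium volume and at the same interval after dosing. Use concentration = chromium amount / (cell count × mean cell volume).

2. Centre your calibration on the digest equivalent of 90 µM intracellular chromium, covering about 20–400 µM. This allows for chronic levels of 60–100 times the medium concentration and one-day levels of around 260 times.

3. Subtract the untreated value from both burdens, then multiply your 1 µM test dose by the chronic burden divided by the acute burden. That gives a provisional dose, assuming roughly proportional uptake.

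4. If it is close to 0.35 µM, expose cells for 24 h to 0.1, 0.2, 0.35, 0.5 and 1 µM. Harvest them at the chronic cultures' density and interpolate the final dose. Keep the upper points, since the difference may shrink once densities agree.

5. Reserve sister cultures to confirm the match in week four. Collect cells one day after a feed and immediately before the next as well, because routine harvests could miss higher levels. Assay the used medium for depletion.

Crowding, dilution between feeds, depletion and adaptation are all possible explanations, and none is established. The planning figures have narrow support, so trust your pilot wherever it disagrees with them.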